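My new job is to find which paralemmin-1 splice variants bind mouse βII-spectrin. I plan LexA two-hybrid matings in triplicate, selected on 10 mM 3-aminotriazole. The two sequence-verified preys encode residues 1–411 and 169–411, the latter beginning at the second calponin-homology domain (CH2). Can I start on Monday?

A frameshift would be the obvious fear, but sequencing excludes it.

What bothers me is that both preys keep the same piece whole. Anything suppressive in a shared piece handicaps every construct, and only a deeper cut reveals it. Truncation mapping can go this way: several short deletions kill a protein's function, yet a longer one restores some, possibly because the stump had been interfering.

Here both preys carry the first helix of CH2, which probably hides the paralemmin-1 site. I could list competent variants as nonbinders.

Monday must wait for a third prey that starts within the domain. Deleting CH1 leaves β-spectrin barely active in this assay, whereas deleting that helix too makes the interaction strong. I will clone 185–411 and run it beside 169–411, replacing my single dose with a 0–200 mM series that includes 1, 2, 5 and 10 mM.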